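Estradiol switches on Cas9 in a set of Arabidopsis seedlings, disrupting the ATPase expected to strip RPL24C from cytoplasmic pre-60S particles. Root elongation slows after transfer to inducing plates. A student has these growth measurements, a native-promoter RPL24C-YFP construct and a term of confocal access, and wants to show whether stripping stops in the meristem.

The usual choice is to look for cytosolic accumulation of RPL24C-YFP, following yeast and human precedent, but in Arabidopsis this already bright signal falls during a block.

To see how that is possible, write cytosolic signal = free protein + particle-bound protein. Retention enlarges the second term, yet a larger loss from the first lowers the sum. If both terms start near zero, there is almost nothing to lose, and retention becomes visible. Hence the reporter should be normally nucleolar and unable to leave the particle until RPL24C does.

Use YFP-NOG1-1. Verify its dark cytosol before induction and its nuclear retention with 10 µg/mL leptomycin B. About three days after adding estradiol, image induced and mock meristems identically and score the gain in background-subtracted mean cytosolic intensity. Evidence is too sparse for a fixed cutoff, so derive yours from the spread among mock roots.

The assumed release order comes from yeast, and other defects might also trap NOG1-1. Confirm by mass spectrometry that cytosolic 60S fractions gain RPL24C, NOG1-1 and BUD20 relative to total signal.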